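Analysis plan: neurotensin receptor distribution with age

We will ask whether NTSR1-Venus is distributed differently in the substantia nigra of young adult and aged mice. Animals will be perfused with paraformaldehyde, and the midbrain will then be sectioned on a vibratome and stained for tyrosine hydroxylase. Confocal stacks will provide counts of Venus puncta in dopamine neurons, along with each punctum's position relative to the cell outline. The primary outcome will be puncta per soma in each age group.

Puncta will be counted blind to age, using one size range and one intensity threshold, and compared directly between groups. Sections from both ages will be stained together and imaged with identical settings at matched levels of the nigra.

Additional precautions apply to live midbrain slices, in which puncta present before stimulation can be mistaken for an agonist response. In that preparation, each slice is compared with its own baseline, and recovery in the antagonist SR48692 is worth trying. Our tissue will be fixed before the blade reaches it, so sectioning cannot trigger internalization and no antagonist pretreatment is needed. Puncta along neuronal membranes are expected in perfusion-fixed brain and will be recorded as part of the receptor's distribution.

Counts will be averaged within each mouse, making the animal the unit of analysis. Membrane-associated and interior puncta will also be tabulated separately as secondary outcomes. We will process the brains by the standard histology protocol and report the difference between ages in mean puncta per soma, with its 95% confidence interval.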